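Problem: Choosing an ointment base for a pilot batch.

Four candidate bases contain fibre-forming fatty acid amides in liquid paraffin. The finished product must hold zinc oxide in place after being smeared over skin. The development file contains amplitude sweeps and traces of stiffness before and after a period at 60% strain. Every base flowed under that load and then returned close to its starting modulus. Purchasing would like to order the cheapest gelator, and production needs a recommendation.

The natural first move is to call the bases equivalent and choose on price. However, smearing imposes strains far beyond 60%, and G″ rising above G′ does not prove that a network was destroyed. Surviving fibres probably reconnect after mild yielding, while badly broken ones rebuild poorly. A base that looks fully healed can lose most of its stiffness in use. Run a step-strain comparison up to about 700% before ordering.

1. Sweep each base from 0.01% to 1000% at 1 Hz. Select one probe strain within every linear range, usually 0.01–0.1%. A high crossover is no guarantee of healing.
2. Load fresh material and wait for a steady modulus, G′₀.
3. Impose 100% for 3 minutes, followed by the probe strain for 30 minutes. Continue at 200%, 300% and so on through 700%. Include smaller strains if recovery is already weak at 100%.
4. Compute 100 × recovered G′ / G′₀ at each level. Using the previous cycle as the denominator disguises a large total loss as several small ones.
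5. Separate amplitude from accumulated shear by testing new samples at 100%, at 700%, and at the level where about half the modulus returned. Give each three or four cycles of 10 minutes of breaking and 50 minutes of recovery. Match the timings and probe strain throughout. If G′ is still increasing, lengthen recovery for every base.
6. Look for a fractured edge or expelled material. Repeat poor results with roughened plates or a different gap to check for slip.
7. Tabulate mild and severe recovery with their strains and durations. Give severe recovery more weight, and let price decide among bases that perform similarly.

This upper strain rests on experience with few gels and is only a starting point. Use the results of step 3 to see where your own bases give way.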